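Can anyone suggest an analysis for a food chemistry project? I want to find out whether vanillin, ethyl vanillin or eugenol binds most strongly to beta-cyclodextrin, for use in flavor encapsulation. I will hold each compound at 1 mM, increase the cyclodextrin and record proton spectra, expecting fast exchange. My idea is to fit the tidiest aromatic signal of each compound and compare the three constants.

Use all the resolved, nonexchanging protons on each compound, ideally two or more. One signal cannot show whether its neighbors would give a different answer. In AMP titrations with glycine, switching protons can reverse a ranking. Treat that as something to check for in your flavors.

1. Fit each proton alone to δ = δ₀ + Δδmax·f. With total guest G and total cyclodextrin L, use f = [S − √(S² − 4GL)]/(2G), where S = G + L + Kd. The simpler f = L/(Kd + L) is suitable only if Kd far exceeds your 1 mM. Don't rank from straight lines, which fix only Δδmax/Kd.

2. Measure noise in matched replicates without cyclodextrin, and bootstrap a confidence interval for each constant.

3. Graph log Kd against each proton's greatest observed movement, marking the curves that flatten. Wild values often come from slight or nearly linear movements. The graph shows whether those account for all your outliers, though it won't identify a cause.

4. If the protons agree, or only those poor curves differ, fit them simultaneously with one Kd per compound and an individual δ₀ and Δδmax per proton. This favors the larger, more dependable shifts, and for cyclodextrin complexes it agrees with independent measurements. Rank on that value and show the separate estimates too. Don't just average everything.

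5. If large, saturating curves disagree, report their constants separately. Check your referencing and pH, along with magnesium if your buffer contains any.

6. Redo the ranking with each proton removed. When removal leaves no well-constrained curve, it tests nothing, so say that the estimate depends on a single proton.

Should an informative removal reverse the order, describe the ranking as probe-dependent, identify the proton and use another technique, such as calorimetry, before formulating. Otherwise, go with the compound whose lead exceeds its uncertainty, and treat closer results as ties.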